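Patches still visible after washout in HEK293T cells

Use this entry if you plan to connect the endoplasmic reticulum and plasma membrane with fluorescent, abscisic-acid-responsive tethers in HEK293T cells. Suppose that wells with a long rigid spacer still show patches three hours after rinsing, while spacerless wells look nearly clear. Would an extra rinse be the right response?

Extra rinsing assumes that leftover drug is responsible. In U2OS cells, longer rigid spacers give slower, less complete recovery after the same washout, and even spacerless contacts have half-times of about an hour. In HEK293T cells, higher expression alone enlarges contacts. Your patches could reflect either effect, and the spacer trend needs confirming in this line.

Start fresh wells and record each cell's membrane fluorescence before dosing. Induce and rinse both constructs identically, then image for at least five half-times of the slower one. Segment the patches to obtain contact area fraction, A, and fit A(t) = P + (A_peak − P)exp(−kt) with an unconstrained plateau P. Calculate the half-time, ln2/k, and the leftover share, (P − A₀)/(A_peak − A₀), where A₀ is the pretreatment value.

Compare whole populations, then cells of similar initial brightness. Keep a common protocol if neither comparison differs, and standardize expression if matching closes the gap. If the gap persists, time each construct separately, require baseline before redosing, and select the best-recovering tether that admits your protein.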